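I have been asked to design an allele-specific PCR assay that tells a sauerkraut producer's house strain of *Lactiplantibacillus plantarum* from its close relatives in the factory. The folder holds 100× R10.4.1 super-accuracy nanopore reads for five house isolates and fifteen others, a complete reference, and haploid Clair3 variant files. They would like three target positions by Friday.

My assay needs bases present in all five house isolates and none of the others, so I must be able to trust absences. I can't yet. If these files used `--haploid_precise`, solid SNPs may have been tagged heterozygous and quietly dropped. A relative could carry my target unreported and then amplify.

Would checking the listed positions do? That catches false markers, but my best marker could be missing from all five house files. I won't simply admit heterozygous calls, as I would gain more artefacts than markers.

So I'll run BCFtools on the mapped reads too, filter each output on its own scores with frequency near 0.8, and merge the positions. Then I'll count bases in all twenty isolates, marking N unless both strands clearly favour one allele. I'll keep uniquely mapped, normal-depth repeats for defining groups, although my primers need unique sites.

Mapping remains my first choice, but some species fare better with assembly, so borderline group members get polished assemblies. This merging is unproven, so I want Illumina confirmation on a few isolates before ordering primers.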